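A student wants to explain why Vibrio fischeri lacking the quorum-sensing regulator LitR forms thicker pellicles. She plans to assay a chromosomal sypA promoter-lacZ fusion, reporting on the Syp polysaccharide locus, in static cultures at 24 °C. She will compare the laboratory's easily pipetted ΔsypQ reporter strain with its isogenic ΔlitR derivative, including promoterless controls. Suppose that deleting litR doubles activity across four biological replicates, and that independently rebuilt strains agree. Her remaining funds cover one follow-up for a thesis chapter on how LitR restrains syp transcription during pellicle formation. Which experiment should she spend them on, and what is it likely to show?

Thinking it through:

A twofold increase that recurs in rebuilt strains is unlikely to be noise or a stray mutation, and the promoterless controls address background activity. The tempting next step is therefore to test LitR binding at the sypA promoter. That assumes, however, that the difference also exists in cells making a pellicle.

Both reporter strains lack SypQ, a glycosyltransferase needed to make Syp polysaccharide. They pipette easily because the process to be explained has been disabled. In static culture, a cohesive pellicle holds cells at the air surface and changes their oxygen supply, local density and exposure to autoinducers, which matters particularly for a quorum-sensing regulator. Interrupting polysaccharide assembly may also tie up lipid carrier or stress the envelope, potentially feeding back on syp regulation. Sharing the deletion does not cancel these effects if they alter what LitR does, and rebuilding the strains would simply reproduce them.

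Nor do thicker pellicles require more syp transcription. LitR could act through cellulose, adhesins or a later step in Syp production. A binding assay would leave this unresolved whichever way it came out, and transcript profiling in the same background would inherit the same limitation.

She should spend the money repeating the reporter comparison with sypQ intact, with and without litR, running the existing ΔsypQ pair alongside at 24 °C as pellicles form. Whole cultures, including pellicles, should be disrupted identically and activity normalized to total protein, because clumps make optical density unreliable.

The likeliest result is that the doubling persists in the ΔsypQ pair but shrinks or disappears in the pellicle-forming pair. That prediction is only moderately confident, although the need for the test is clear. If it holds, the chapter should describe a background-dependent transcriptional effect, with LitR probably restraining pellicles mainly by another route.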